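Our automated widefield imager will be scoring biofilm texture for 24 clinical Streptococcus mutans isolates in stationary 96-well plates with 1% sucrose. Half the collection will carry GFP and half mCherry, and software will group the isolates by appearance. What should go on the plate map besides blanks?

Each isolate appears in only one color, so your software could be grouping labeling effects. For reasons still unsettled, an isolate can form a lawn with a GFP construct but aggregate with an mCherry construct.

Put each unlabeled parent next to its derivative in antibiotic-free medium, across three independent cultures. Add derivative wells with selection if the screen uses it. Confirm fluorescence and capture at least five brightfield fields per well. Retest consistent mismatches using the other reporter, and admit only strains that match their parents to the texture analysis.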